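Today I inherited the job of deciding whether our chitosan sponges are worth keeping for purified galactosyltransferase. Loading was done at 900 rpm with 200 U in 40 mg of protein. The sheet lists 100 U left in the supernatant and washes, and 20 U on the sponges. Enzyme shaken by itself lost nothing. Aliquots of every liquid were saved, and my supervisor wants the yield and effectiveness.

A quick answer of 50% yield and 20% effectiveness could exaggerate binding and understate how well the bound enzyme works. It assumes that all 100 missing units reached the sponges. But shaking with a carrier can inactivate enzyme that remains dissolved, and a sponge-free control cannot test that. Both figures could be off about twofold. That estimate rests on little evidence, so I need my own measurement.

Since the enzyme is pure, I can follow its mass. I will look for precipitate, which would masquerade as binding, then determine total protein in the supernatant and washes, P₁, against buffer shaken with sponges.

My yield will be (40 − P₁)/40. The stock had 5 U/mg, so my effectiveness will be 20/[(40 − P₁) × 5]. The 50% goes into the report only as an apparent yield.

If 100/P₁ falls below 5 U/mg by more than replicate error, that indicates inactivation in solution. I would then try gentler shaking, but compare units per gram of sponge before switching, because faster shaking might still make the more active catalyst.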